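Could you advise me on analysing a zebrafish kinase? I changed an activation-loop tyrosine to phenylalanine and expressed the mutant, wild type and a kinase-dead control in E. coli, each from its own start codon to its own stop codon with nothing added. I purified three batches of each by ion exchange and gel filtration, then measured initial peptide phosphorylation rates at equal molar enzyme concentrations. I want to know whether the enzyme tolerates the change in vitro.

The usual approach compares mutant with wild type in one construct, which can mislead when that construct is a fusion. A mutant can be active with an MBP tag and nearly inactive with GST, although wild type works with both. Your proteins never carried a tag, so make the ordinary comparison.

For each batch, calculate (mutant rate − kinase-dead rate) / (wild-type rate − kinase-dead rate). Report the mean and spread. If activity is consistently retained, conclude that the enzyme tolerates phenylalanine at this position in vitro.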